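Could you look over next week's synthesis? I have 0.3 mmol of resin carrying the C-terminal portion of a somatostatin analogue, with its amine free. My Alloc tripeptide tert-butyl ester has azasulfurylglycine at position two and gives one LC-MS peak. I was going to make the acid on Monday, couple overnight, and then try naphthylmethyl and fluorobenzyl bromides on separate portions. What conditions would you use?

Spend Monday putting Fmoc on the sulfonyl-bound hydrazide nitrogen instead. Otherwise, activation may sever your tripeptide, leaving perhaps most chains with residue one but neither of the others.

Use 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate in aqueous dioxane (1 hour at 0 °C, then 18 at room temperature). After chromatography, make the acid and couple it with DIC/HOBt. Cap, strip Fmoc with piperidine, and add your bromides with tetraethylammonium hydroxide. Alloc will survive. Experience across sequences is limited, so confirm the full mass on cleaved beads before dividing them.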